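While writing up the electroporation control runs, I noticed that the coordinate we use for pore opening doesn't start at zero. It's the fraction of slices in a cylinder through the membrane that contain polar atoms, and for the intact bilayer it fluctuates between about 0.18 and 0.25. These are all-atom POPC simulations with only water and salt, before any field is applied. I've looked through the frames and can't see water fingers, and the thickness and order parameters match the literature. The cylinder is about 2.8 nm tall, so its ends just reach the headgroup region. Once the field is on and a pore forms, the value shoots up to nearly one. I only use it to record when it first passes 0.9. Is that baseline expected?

Yes, that baseline is expected. The ends of your cylinder reach the headgroup region, so the outer slices contain water or lipid oxygens even in an intact bilayer. If you use the usual 0.1 nm slices, 0.18 to 0.25 corresponds to roughly five to seven of the 28, or about three at each end. The fluctuation is ordinary motion of the interface, consistent with your normal thickness, order parameters and lack of water fingers.

Your 0.9 threshold is far above this, so the opening times are unaffected and there is no need to subtract the baseline or rerun anything. For the write-up, give the cylinder dimensions, slice thickness and polar atom selection, and add: "The intact bilayer gives values of 0.18 to 0.25 because the outermost slices overlap the hydrated headgroup regions."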